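A yeast biologist might reasonably assume that every amyloid protein aggregate forms a smear on a detergent gel and dissolves on boiling. Some, though, enter the gel only once boiled, probably because heat splits very large assemblies. The customary test rejects these especially tough amyloids.

At sea, analysts often count a harbour visit only when a vessel transmits from inside the port. Silent transmitters hide visits that sales receipts confirm. In both fields, a common sign has become a requirement.

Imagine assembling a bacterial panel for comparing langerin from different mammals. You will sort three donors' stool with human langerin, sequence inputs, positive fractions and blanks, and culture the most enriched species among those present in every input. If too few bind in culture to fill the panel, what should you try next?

Before collecting more samples, ask what was ruled out without a test, because repeating a selection repeats its blind spot. Input detection is this experiment's harbour signal, and a real binder may never send it. Like the amyloid revealed by heating, a rare bacterium may appear only after processing. So may a contaminant that sticks to the lectin. The shortage could partly be the filter's doing.

Go back to species absent from the input data but present in positive fractions across donors. Unlike a receipt, that recurrence cannot establish where anything has been, but even a skin or sludge organism can be a specific binder. Leave these species unscored, and give low priority to those equally evident in blanks. Stain the others in pure culture, testing each species if a sequence matches several. Add to the panel those whose signal drops with 20 µg/mL mannan and with 10 mM EGTA.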